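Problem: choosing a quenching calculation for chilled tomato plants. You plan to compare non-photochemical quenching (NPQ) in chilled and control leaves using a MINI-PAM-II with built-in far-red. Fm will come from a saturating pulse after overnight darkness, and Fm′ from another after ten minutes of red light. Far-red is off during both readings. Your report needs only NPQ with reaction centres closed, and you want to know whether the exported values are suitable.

Calculate NPQ = Fm/Fm′ − 1 for each leaf, using its own dark-adapted Fm. Keep the measuring intensity, gain and leaf position unchanged between the readings, and make sure the pulses saturate.

Extra work is called for when open-centre NPQ is derived from an Fo taken in darkness and an Fo′ taken under built-in far-red. That source can make the measuring beam a little brighter, which exaggerates Fo′ and understates quenching. In such work, you toggle far-red on an inert fluorescent standard and a blank. If either changes, you first try removing the blank offset and dividing far-red readings by the standard's leftover on/off ratio.

Here, both maxima are recorded with far-red off, and Fo′ appears nowhere in the formula. The artefact has no route into your comparison of chilled and control plants.

Label the result as closed-centre NPQ, since the open-centre quantity can differ, being about a third smaller in wild-type Arabidopsis even when corrected. Use the exported Fm and Fm′ without a far-red correction.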